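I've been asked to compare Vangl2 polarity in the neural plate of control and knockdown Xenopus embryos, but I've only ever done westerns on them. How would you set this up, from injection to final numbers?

I'd image mosaic GFP-Vangl2, because isolated labelled cells reveal which side of a junction carries the signal. It should accumulate anteriorly.

At the four to eight cell stage, inject one dorsal animal blastomere with your validated morpholino (typically 10 to 20 ng) and a tracer, using control morpholino in siblings. At 16 to 32 cells, inject a dorsal animal cell on that side with about 100 pg each of GFP-Vangl2 and membrane RFP mRNA. Titrate first, since excess Vangl2 disrupts polarity. A little Prickle mRNA can sharpen weak asymmetry.

Raise embryos to stage 14 or 15, remove the vitelline membrane, and mount them dorsal side against a coverslip with spacers. Take apical confocal stacks at 40x with fixed settings, recording which way is anterior. Match by stage, as morphants often lag.

In Fiji, working blind, subtract background and measure anterior and posterior edges that border unlabelled cells. Normalise to RFP and calculate the anterior to posterior ratio. Aim for 20 cells per embryo and ten embryos per group across three clutches, treating embryos as your replicates and accounting for clutch. Include a rescue with morpholino-resistant mRNA.

If overexpression is a concern, or Vangl2 itself is your target, stain the endogenous protein after fixing in 2% TCA. That gives junction orientation bias, but won't readily distinguish anterior from posterior.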